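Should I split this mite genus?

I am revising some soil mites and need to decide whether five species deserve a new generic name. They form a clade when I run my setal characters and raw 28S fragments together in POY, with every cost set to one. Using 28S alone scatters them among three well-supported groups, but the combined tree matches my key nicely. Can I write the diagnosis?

Accepted answer: Hold off on naming it. Your setal characters may have pulled the nucleotide alignment toward their own tree, masking real disagreement. Setting costs to one doesn't prevent that.

Match your sequences to a 28S secondary-structure template and lock every reliably placed column using the prealigned option. Let POY rearrange only the uncertain stretches, submitted individually, with insertions from different helices kept apart. Rerun with the setae.

This cannot guarantee the true tree, but if your three molecular groups return, the proposed genus probably depended on freedom to realign.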